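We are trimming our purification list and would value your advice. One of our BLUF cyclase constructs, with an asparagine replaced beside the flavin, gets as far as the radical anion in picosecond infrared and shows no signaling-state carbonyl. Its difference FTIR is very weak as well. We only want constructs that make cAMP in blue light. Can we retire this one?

Keep it until you have measured its rate beside wild type, under continuous blue light and in darkness, across several ATP concentrations. Its efficiency could still be close to normal. A yield too low to detect per flash can build up a long-lived active state, while difference FTIR cancels protein already active in the dark, so the second result does not confirm the first. Also look for a small visible flavin red shift during sustained illumination. That is a promising sign, but support for it is thin, so let the rates decide.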